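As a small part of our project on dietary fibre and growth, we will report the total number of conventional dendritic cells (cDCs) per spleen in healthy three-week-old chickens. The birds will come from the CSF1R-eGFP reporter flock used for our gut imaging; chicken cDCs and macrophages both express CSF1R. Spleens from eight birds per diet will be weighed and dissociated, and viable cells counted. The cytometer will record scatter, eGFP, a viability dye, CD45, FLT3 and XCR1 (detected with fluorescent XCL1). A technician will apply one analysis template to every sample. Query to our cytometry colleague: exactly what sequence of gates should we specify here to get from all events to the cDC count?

We can expect a few hundred million leukocytes per spleen, with cDCs of the order of one percent. Recording 200,000 live leukocytes would give about 2,000 cDC events and a counting error near 2%, far below the likely variation between birds. Our accuracy therefore depends mainly on what we include in the numerator and denominator.

It is tempting to start with eGFP, but macrophages share CSF1R, so it cannot make the separation we need. FLT3 and XCR1 together already do that. An eGFP gate would add little purity while losing any cDCs that express the transgene weakly. Requiring XCR1 could omit some FLT3-positive cells, but the recognised chicken splenic cDC population is predominantly XCR1-positive, and FLT3 alone risks admitting precursors.

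The larger pools matter more. Chicken erythrocytes are nucleated and can rival or outnumber leukocytes in a spleen suspension. If they make up half our viable count and we multiply that count by the cDC fraction of CD45-positive cells, we double the answer. Thrombocytes, which are dim for CD45, pose a similar problem. Neither should pass the double-positive gate, so we only need the denominator to match what was counted. Since we are counting viable cells, that means all live singlets, with scatter limits wide enough to retain red cells and large cDCs. Spleen weight enters only if we dissociate a portion.

We should specify broad FSC-A/SSC-A excluding debris, FSC-A/FSC-H singlets, viability-dye-negative, CD45-positive, then FLT3-high XCR1-positive, with no eGFP gate. Divide cDC events by live singlet events and multiply by the whole-spleen viable count, including erythrocytes in both. Fix the final gate using fluorescence-minus-one controls. We can be fairly confident this gives the recovered cDCs per spleen.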